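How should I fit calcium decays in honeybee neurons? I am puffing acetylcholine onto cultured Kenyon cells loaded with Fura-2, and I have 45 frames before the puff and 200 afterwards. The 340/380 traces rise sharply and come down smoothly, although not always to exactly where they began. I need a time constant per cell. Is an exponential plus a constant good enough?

A constant can describe a plateau, but it cannot account for a baseline that keeps moving. Yours may be moving, since Fura-2 fluorescence does not necessarily decline equally fast at both excitation wavelengths. A sinking ratio makes clearance look quick, and a climbing one makes it look sluggish.

Deal with that first. Take the mean ratio across your cells and fit D(t) = a·exp(−bt) using only the 45 frames before the puff. Don't force b to be positive. Evaluate D at all 245 time points and divide each trace by D(t)/D(0).

It is tempting to pin the curve to both ends of the recording, but your cells may still hold extra calcium at the end. You would be removing part of the decay you want to measure.

Now subtract each cell's corrected resting level and fit the decay, adding your constant if a plateau survives. Check that cells which ignored the puff come out horizontal. If your neurons were spontaneously active beforehand, the extrapolation is unreliable and you need a quieter baseline.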